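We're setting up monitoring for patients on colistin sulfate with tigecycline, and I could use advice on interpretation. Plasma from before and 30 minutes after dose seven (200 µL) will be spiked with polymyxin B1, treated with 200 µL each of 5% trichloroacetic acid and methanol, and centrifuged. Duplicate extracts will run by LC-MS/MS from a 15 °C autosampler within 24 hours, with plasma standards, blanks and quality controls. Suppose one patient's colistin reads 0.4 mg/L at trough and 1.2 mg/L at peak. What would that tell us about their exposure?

Much of the usual advice on colistin monitoring comes from patients given colistimethate, a prodrug that hydrolyses during storage and acid treatment and inflates the result. Your patients receive colistin sulfate, which is already the active drug, so the trichloroacetic acid has no prodrug to convert. The method also assumes that the plasma contains no polymyxin B, which holds unless the patient recently received it.

Degradation in the freezer or during a day at 15 °C could lower the readings. However, colistin is fairly stable in frozen plasma over short periods and in acidic extracts, and standards and controls waiting alongside the samples would share or reveal autosampler losses. Plausible losses are roughly 10% or less, whereas more than half would have to disappear to change the interpretation. Tigecycline is the more oxidation-prone drug, but that doesn't affect the colistin measurement.

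I would therefore take the numbers at face value. Assuming twelve-hourly dosing, dose seven falls at about 72 hours and should be near steady state. If the peak was drawn 30 minutes after the infusion ended, a log-linear decline from 1.2 to 0.4 mg/L gives an average of roughly 0.7 to 0.8 mg/L and a 24-hour AUC of about 17 to 19 mg·h/L. That may be a slight overestimate if distribution was still under way at the peak.

This patient has low total colistin exposure, with no sign of excessive accumulation. It is well below the commonly used target of about 2 mg/L on average, or an AUC near 50 mg·h/L, although that target comes largely from colistimethate practice, and only about half the drug is unbound. Whether it suffices depends on the MIC, infection site and tigecycline's contribution. It would be doubtful for an MIC of 1 to 2 mg/L or for pneumonia, so it warrants a dose review alongside renal function and clinical response.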